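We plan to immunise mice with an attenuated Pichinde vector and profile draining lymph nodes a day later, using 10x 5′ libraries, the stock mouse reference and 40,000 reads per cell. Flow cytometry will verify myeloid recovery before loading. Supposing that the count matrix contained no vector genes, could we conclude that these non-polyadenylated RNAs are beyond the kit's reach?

Losing myeloid cells during digestion is the obvious worry, but your flow check covers that. The difficulty is that you would be accepting an expected negative from an analysis that cannot return a positive. Capture reagents sometimes retrieve molecules that they weren't made for, and software reports only what it has been told to recognise.

A mouse reference gives no Pichinde counts however much vector RNA is captured. Blaming the absent tails could make you abandon useful libraries.

In cultured human PBMCs, unaltered oligo-dT in the 5′ kit detects this vector in around a third of monocytes after a day, conceivably by priming internally. That justifies looking in mouse tissue, although it doesn't predict the yield. Pilot one immunised and one mock animal, and align both to a mouse reference extended with annotated NP, GP, L, Z and transgene coding sequences. Real signal should be absent from the mock and exceed that in empty droplets. If it remains poor, test for infection independently, for example by staining for NP, and turn to custom primers only if that shows infected cells that sequencing misses.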